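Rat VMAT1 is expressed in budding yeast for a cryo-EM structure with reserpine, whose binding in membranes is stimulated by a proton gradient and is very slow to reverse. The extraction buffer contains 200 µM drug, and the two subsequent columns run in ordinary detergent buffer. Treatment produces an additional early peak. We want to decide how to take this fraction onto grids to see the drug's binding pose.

Let f be the fraction bound after extraction. After time t in drug-free buffer, without rebinding, occupancy is f × exp(−kt), where k is the off-rate in detergent. Membrane assays determine neither f nor k, so occupancy could be zero.

Dosing purified protein restarts the clock, and binding can proceed without a gradient. Therefore add 100 µM reserpine, in molar excess, for two hours on ice.

Elution reflects size, which captured host proteins also increase, so it proves neither occupancy nor oligomerization. Identify the peak by mass spectrometry.

Laboratories' findings vary, so compare maps with and without redosing.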